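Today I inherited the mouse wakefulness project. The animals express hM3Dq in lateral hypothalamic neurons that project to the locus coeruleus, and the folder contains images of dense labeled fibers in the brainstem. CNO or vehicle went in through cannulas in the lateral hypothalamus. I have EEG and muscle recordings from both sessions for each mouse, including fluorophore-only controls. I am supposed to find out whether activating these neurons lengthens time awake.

Can I treat this as activation? I would hesitate if CNO had been infused onto the brainstem terminals, because terminal hM3Dq can suppress transmission. Findings on that are few and inconsistent across labs, so I would check evoked currents at that synapse myself.

These infusions went to the hypothalamic cell bodies, though, where the usual excitatory reading applies. I will score the recordings blind, subtract each mouse's vehicle wake time from its CNO wake time, and compare those differences between virus groups. After routine placement and expression checks, I will report the effect of activating these neurons.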